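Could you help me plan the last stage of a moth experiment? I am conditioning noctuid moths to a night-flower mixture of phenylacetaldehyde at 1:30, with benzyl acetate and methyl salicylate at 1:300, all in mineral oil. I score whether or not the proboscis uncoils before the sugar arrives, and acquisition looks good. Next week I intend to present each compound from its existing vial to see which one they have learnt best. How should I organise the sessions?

Make new vials first, with all three compounds at 1:3000, one tenfold step beneath your minor ingredients. Your existing solutions may be strong enough to make moths uncoil to compounds they barely learnt, leaving three similar scores.

This advice comes from limited honeybee work using hexane, so try a small batch with your moths and oil. Go more dilute if all compounds rival the mixture, or nearer 1:300 if responding disappears. Also establish that fresh moths can learn and tell apart the compounds at your final dilution, or you could be ranking detectability.

Then train at least 30 moths per mixture. Give unrewarded tests at 1:3000, 1:300 and finally 1:30, randomising compounds within each round. Between tests, pair the mixture with 0.5–1 second of feeding to maintain responding. Add groups with the other compounds dominant, plus an even mixture.

Keep moths that continue responding to the mixture, and state how many you dropped. Follow Cochran's Q with nine compound-versus-mixture McNemar tests at 0.0056, and show the percentages. Expect the weakest round to tell you most.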